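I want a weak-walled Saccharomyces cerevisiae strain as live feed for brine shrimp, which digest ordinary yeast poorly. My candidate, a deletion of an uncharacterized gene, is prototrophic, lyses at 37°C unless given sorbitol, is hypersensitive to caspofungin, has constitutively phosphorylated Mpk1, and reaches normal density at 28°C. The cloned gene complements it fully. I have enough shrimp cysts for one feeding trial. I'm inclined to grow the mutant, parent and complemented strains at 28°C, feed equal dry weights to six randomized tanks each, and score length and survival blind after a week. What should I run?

My evidence says that this wall is mechanically compromised, but the shrimp need a wall their enzymes can penetrate. Heat lysis, sorbitol rescue and caspofungin sensitivity all report how well a growing cell contains its own turgor. Digestion starts from outside, where the mannoprotein coat shields the glucan, and that coat is probably the main obstacle for brine shrimp. Nothing I have measured shows that it is more permeable.

The phosphorylated Mpk1 could even be bad news. It indicates a sustained repair response, which tends to add chitin and wall proteins. At 28°C, where the mutant grows normally, its wall could be as resistant to digestion as the parent's, or more so. Seawater will also provide osmotic support rather like sorbitol, so I cannot count on fragility releasing the contents. The deletion might still affect mannosylation and work beautifully, but I do not know that, and I could spend all my cysts finding out.

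The trial itself worries me much less. Complementation addresses stray mutations, prototrophy removes an obvious nutritional confound, and equal dry weights allow for differences in cell size. Six randomized tanks per strain with blind scoring should reveal a useful improvement. Growing the cells at 37°C is no remedy, since they would lyse before feeding.

I will hold the cysts until I have tested all three strains, grown at 28°C and harvested exactly as for feeding, with protease-free β-1,3-glucanase in seawater without reducing agent. I will follow wall loss by the fall in turbidity after diluting samples into water, using enzyme-free blanks and DTT-pretreated parent as a positive control. This only approximates the gut, but it tests access through the coat. If the mutant is digested clearly faster than both parent and complemented strains, I will run the trial as designed. Otherwise, I will save the cysts for a mannan-defective strain such as mnn9.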